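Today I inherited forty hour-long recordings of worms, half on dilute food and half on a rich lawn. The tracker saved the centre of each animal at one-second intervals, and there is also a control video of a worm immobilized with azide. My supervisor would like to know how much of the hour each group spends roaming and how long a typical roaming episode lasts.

The usual first move would be a Gaussian hidden Markov model on log speed and turning angle. I expect that to shred episodes, because outliers survive the logarithm and each can dictate a state change.

What matters most is limiting one frame's vote. I will use Student's t with five degrees of freedom, pool covariance C across states, and hold switching at Δt/τ with τ = 86,400 s.

Angle mostly reflects reversals, so I will record r = 1 whenever successive velocities have a negative dot product. Acceleration stays because it correlates with speed during dwelling. It is |v₂−v₁|/Δt, or |v₂+v₁|/Δt when reversing. Both measurements become asinh(value/noise), scaled by the azide control.

With state mean μ and reversal probability p, my emission is pʳ(1−p)¹⁻ʳ|S|^(−1/2)(1+q/5)^(−3.5), where S = 0.6C and q = (x−μ)ᵀS⁻¹(x−μ). I will split a one-state fit by speed, repeat forward-backward and weighted moment updates until stable, then run one unconstrained pass.

Food changes roaming speed itself, so I need individual fits alongside common definitions. I will also report how episode lengths vary with τ.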